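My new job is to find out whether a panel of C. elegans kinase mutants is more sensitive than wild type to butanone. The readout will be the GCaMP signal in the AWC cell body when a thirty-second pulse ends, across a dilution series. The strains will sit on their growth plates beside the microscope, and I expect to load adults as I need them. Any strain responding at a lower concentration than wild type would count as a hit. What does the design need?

I need to control time off food, and image each genotype both fed and starved. With one-minute pulses of isoamyl alcohol or benzaldehyde, wild-type adults fresh from food have no evident AWC removal response, while those kept without food have one. Nutritional state may tune the neuron, or odors from the lawn may adapt it. Mutants lacking CMK-1 respond in both conditions, so loading everything from growth plates could make me call a strain more sensitive when it has only lost the suppression.

Other groups' experience with the feeding effect is uneven, and my odor and pulse length are different, so the work starts with a pilot.

1. I'll image about ten wild-type adults from the lawn and ten after a set time on bacteria-free agar. They will alternate within one session and receive the same thirty-second butanone pulse.

2. I'll repeat this with several holding times, as I can't say in advance how long is enough. If holding improves the response, I'll keep a duration that works dependably.

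3. For every worm, I'll log the time from leaving food to the stimulus, including loading and settling in the device. Moving all the strains off food in the morning would leave the last one far hungrier than the first, so transfers must be staggered.

4. I'll run the dilution series on every strain in both feeding states, with matched timing and wild-type controls in each session.

5. I'll compare genotypes within each state. A mutant that exceeds wild type only when fed is a candidate for lost suppression. One that still responds at lower concentrations when both strains are starved has a better claim to greater sensitivity.

I'll pour unseeded plates today and book the wild-type pilot ahead of the panel, and no strain will go on the hit list from fed recordings alone.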